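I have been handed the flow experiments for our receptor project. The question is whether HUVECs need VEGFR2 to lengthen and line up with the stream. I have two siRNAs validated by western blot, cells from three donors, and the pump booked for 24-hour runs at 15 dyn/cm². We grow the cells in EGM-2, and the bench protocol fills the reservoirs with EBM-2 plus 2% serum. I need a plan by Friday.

My biggest decision is what goes in the reservoirs. In EBM-2 with 2% serum, VEGFR2-depleted HUVECs align and elongate much like controls, whereas in M199 the knockdown impairs both responses, even without growth supplements. Following our protocol could make me dismiss the receptor wrongly. A phosphorylation blot would not settle it, since shear activates VEGFR2 in EBM-2 anyway.

I will therefore run control and knockdown cells in both bases, matching donor, 2% serum and shear. Tie-2 knockdown will be my positive control because it impairs both responses in either medium.

I will seed 100,000 cells/cm² on fibronectin, allow 48 hours in EGM-2, and change to flow medium four hours before starting. Afterward I will fit ellipses to VE-cadherin outlines of over 500 cells from at least five fields per channel. Each channel gets an elongation value (major axis divided by minor axis) and separate parallel and perpendicular fractions.

The key test is the interaction between medium and knockdown. Evidence for this effect is limited and its mechanism unknown, so I will estimate its size from my own pilot.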